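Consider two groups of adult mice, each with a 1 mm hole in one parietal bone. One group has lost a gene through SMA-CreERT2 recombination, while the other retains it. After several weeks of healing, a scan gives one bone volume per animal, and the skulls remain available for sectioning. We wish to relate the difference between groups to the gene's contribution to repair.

New bone is the sum of outer, edge and dural deposits, with shares near 0.1, 0.3 and 0.6. Writing each site's fractional loss as L gives:

Total loss = 0.1 × L(outer) + 0.3 × L(edge) + 0.6 × L(dural).

This driver largely spares dural cells, so the heaviest term is approximately zero. Setting both other losses to 0.5 yields 20%. If 70% of scanned bone is old, only a 6% difference remains.

To recover the undiluted 50%, trace the three deposits separately in sections, and make genotype differences at reporter-positive sites the primary outcome.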